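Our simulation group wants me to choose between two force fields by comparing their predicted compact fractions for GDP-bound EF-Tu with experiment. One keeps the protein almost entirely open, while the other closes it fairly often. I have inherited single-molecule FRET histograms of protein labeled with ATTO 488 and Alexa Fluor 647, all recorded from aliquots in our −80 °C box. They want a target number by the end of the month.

My target has to come from never-frozen protein. Thawed labeled EF-Tu can carry an extra population at E = 0.9–1, which would wrongly favor the force field that closes more. I will label a new batch, keep it dark on ice, equilibrate it with GDP and measure replicates promptly. The artifact is unpredictable and poorly characterized, so I cannot subtract a standard amount. I will keep an old aliquot's data only if its fraction above 0.9, among doubly labeled molecules, matches the fresh value within replicate variation. Then I can compare the predictions.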